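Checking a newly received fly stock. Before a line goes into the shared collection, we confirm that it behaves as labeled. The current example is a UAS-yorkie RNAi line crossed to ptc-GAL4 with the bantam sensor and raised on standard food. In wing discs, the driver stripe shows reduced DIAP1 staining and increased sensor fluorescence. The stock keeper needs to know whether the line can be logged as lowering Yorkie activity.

1. Check what the cross perturbs, because that determines how far these readouts can be trusted. When TOR is hyperactivated, DIAP1 and bantam can fall together without detectable Yorkie inhibition, and transcriptional reporters become necessary. This cross targets yorkie itself, so the routine readouts are suitable.
2. Image driver-only discs with identical settings. Both signals vary across a normal disc, and you need to know their usual pattern along the stripe.
3. Measure intact cells in the stripe and in adjacent tissue at the same focal depth. Leave out dying cells and debris, which distort intensity measurements.
4. Calculate a stripe-to-neighbor ratio for each signal in each disc, and compare it with the controls. Using an internal ratio reduces the effect of staining variation. Remember that a brighter sensor means less bantam activity.
5. If DIAP1 is consistently lower and the sensor consistently brighter, log the line as reducing Yorkie activity. No additional reporter crosses or chromatin work are needed. Record the driver and temperature, since knockdown strength depends on both.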